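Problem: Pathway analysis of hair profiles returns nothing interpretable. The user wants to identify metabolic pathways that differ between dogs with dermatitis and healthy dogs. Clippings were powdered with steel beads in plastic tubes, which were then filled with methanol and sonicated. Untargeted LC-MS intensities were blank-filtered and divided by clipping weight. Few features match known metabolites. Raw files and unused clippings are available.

Prepare the hair again, moving the dry powder to a clean tube before it meets solvent. Steel beads gouge plastic, including reinforced grades, and methanol then extracts contaminants that can suppress metabolite signals. Filtering deletes contaminant peaks but leaves suppressed metabolites missing from your pathways.

1. Rinse milling tubes three times with methanol. Wash beads three times each with water and isopropanol. Let everything dry completely.
2. Vacuum-dry washed hair to constant mass, which takes about five hours.
3. Mill short, dry pieces with three beads for about 30 seconds. Use the shortest time at which blank-filtered feature counts plateau.
4. Transfer the powder alone to a clean, tared tube and weigh it. Neither scrape nor rinse the old tube. Start with enough hair to yield a weighable amount.
5. Add 1 mL of methanol and sonicate for one hour in an ice bath.
6. Centrifuge until clear and move a fixed volume of supernatant to another tube.
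7. Evaporate under vacuum at room temperature, redissolve in 100 µL of 1:1 acetonitrile and water, and load into a glass insert. Without an evaporator, inject small volumes of the methanol extract, which will be up to tenfold more dilute.
8. Use a pooled extract to choose the injection volume giving the most features with little saturation.
9. Run blanks through all stages, including milling and mock transfer. Remove features below three times their blank intensity.
10. Calculate intensity divided by transferred powder mass, which corrects for handling losses, and repeat the pathway analysis.

The transfer rests on limited evidence, and cleaner extracts do not guarantee a pathway difference. Gauge its value by comparing feature counts and total signal in transfer blanks and blanks extracted in milled tubes. Also search real samples for polymer series, since loaded tubes may wear differently and debris can follow the powder.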